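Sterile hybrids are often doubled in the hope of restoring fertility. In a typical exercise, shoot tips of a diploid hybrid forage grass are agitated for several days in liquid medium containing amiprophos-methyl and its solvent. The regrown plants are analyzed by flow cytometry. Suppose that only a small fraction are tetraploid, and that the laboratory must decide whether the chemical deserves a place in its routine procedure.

The raw fraction cannot settle this, because agitation in solvent-containing medium may double some shoots by itself. This background is sparsely documented and needs measuring in the material at hand. Culture an equally large group concurrently, omitting only the antimitotic, and determine its ploidy in the same way. Survival counts alone reveal nothing about doubling. Then calculate, with a confidence interval:

Drug effect = treated tetraploid fraction − control tetraploid fraction.

If the interval includes zero, the chemical's contribution remains unproven, although any stable tetraploids are still usable.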